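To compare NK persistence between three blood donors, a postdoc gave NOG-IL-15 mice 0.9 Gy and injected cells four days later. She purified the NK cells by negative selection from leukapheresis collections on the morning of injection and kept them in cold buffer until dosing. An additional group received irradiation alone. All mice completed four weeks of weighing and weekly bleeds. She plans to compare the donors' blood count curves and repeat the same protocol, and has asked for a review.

Her plan is sound. The concern in similar transfers arises when NK cells come straight from expansion on feeders with IL-15 and IL-21. They arrive activated and can cause donor-dependent weight loss within 24–48 hours, removing animals unevenly from groups. Such cultures can be washed and held without cytokines for their final 2–4 days. That practice has mixed results across laboratories, so anyone adopting it should pilot each donor.

Her cells, however, were isolated on the day of injection and never met feeders or added cytokines. There is no culture-induced activation to subside, and days in cytokine-free medium would only cost viable cells. She should continue as follows.

1. Keep the conditioning at 0.9 Gy, four days before transfer, and confirm the delivered dose. Light conditioning suits this radiation-sensitive strain.
2. Isolate the cells on the morning of transfer, keeping handling times similar for all donors.
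3. Check viability, NK purity and residual T cells, since contaminating T cells can cause graft-versus-host disease later.
4. Assign mice at random, balancing sex and starting weight, and inject equal numbers of viable NK cells intravenously.
5. Weigh the animals before irradiation, at injection and daily afterwards, applying the approved humane endpoints. Retain the irradiation-only group as the reference.
6. Count human CD45-positive, CD56-positive cells in blood weekly, using counting beads to obtain absolute numbers.
7. Plot each mouse's curve, calculate the area under it over the same four weeks, and compare donors with confidence intervals. Log-transform the areas if they are strongly skewed.

Every animal finished the study, so selective dropout does not distort her comparison. With one collection per donor, her conclusions apply to these preparations, and repeat collections will show how stable the differences are. She can analyse the data as proposed and run the next cohort unchanged.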